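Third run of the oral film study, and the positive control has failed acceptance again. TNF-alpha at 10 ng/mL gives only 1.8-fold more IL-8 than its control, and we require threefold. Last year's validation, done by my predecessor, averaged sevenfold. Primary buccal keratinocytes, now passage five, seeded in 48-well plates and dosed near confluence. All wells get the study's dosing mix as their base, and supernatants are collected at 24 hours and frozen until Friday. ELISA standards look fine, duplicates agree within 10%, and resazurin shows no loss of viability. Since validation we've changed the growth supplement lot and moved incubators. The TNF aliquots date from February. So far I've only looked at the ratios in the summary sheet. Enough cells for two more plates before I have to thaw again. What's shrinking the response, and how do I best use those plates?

My first suspicion is that your control IL-8 has risen, which shrinks the ratio even when TNF works. Before using any cells, compare raw pg/mL from all three runs with the validation. High controls mean background stimulation, while normal controls with low TNF wells mean a weak response. Check too that the TNF wells fall within the standard curve, and reassay them diluted if not, since saturation also compresses ratios.

If the baseline is up, the dosing mix is the leading suspect because every well gets it. Does it contain artificial saliva? Even a salt-only recipe at 5 to 20% can raise IL-8 severalfold or more in primary oral keratinocyte monolayers while viability stays normal. Check whether validation used the same base, and look at its solvent, pH and osmolality. Next comes the supplement lot, since pituitary extract and EGF can affect basal IL-8. If stimulated values have fallen instead, suspect the TNF, especially if it was stored without carrier protein or refrozen, and then ageing or overconfluent cells. Check which donor and passage your predecessor used. The incubator is least likely, but verify its temperature and CO2.

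Use plate one to cross plain medium versus dosing mix, current versus old or another supplement lot, and no TNF versus February TNF versus fresh TNF at 10 ng/mL. In triplicate, that takes 36 wells. Use the other twelve for cells dosed at about 70% confluence, with and without fresh TNF, in both bases. Give the cells 48 hours in their assigned supplement first, keep hydrocortisone as it was in validation, and assay supernatants neat, 1:5 and 1:25.

Use plate two to confirm whichever change restores the response, whether that is a more dilute mix, another lot, new TNF or lower density. Seed it a few days later so it doesn't overgrow while you wait, and include film samples only if plate one comfortably cleared threefold. If the mix is responsible, fix it for every well, because it could also mask film effects. For saliva, try 1, 2.5, 5, 10 and 20% with and without TNF, and keep the highest percentage whose blank stays near plain medium and whose TNF response clears threefold. If none does, extract the films in medium or consider 3D oral tissue.

If nothing restores the response, skip plate two and thaw earlier cells, testing them at passage two or three.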